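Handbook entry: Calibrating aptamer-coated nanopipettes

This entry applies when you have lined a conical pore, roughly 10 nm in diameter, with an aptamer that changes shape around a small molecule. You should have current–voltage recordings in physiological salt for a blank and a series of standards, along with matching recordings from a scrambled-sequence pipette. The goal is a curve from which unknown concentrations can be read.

The signal originates in a change of coating thickness. A shrinking layer concentrates charge, favouring the already conductive polarity over the other, and is thought to impede ions at both. Swelling does the reverse.

1. Calculate r = log10(|I(+V)|/|I(−V)|), taking voltage as inside minus bath. A value near −0.5 supports successful coating and identifies positive bias as the weaker branch.

2. Calibrate fractional change from blank on that weaker branch, around +0.5 V. This matters most, because the charge and mobility effects add there but nearly cancel on the stronger branch.

3. Determine the switching direction by quartz crystal microbalance or molecular dynamics, since target charge is no guide. Shrinking should reduce your reading and r, while swelling should increase both.

4. Set the working range from your standards, because the sensor may saturate well below the solution dissociation constant.

5. Require a flat scrambled control to guard against nonspecific effects.

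6. Inspect both polarities whenever geometry, salt or surface charge changes, as this guidance rests on limited evidence. It excludes blockage sensors and nonrectifying pores.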